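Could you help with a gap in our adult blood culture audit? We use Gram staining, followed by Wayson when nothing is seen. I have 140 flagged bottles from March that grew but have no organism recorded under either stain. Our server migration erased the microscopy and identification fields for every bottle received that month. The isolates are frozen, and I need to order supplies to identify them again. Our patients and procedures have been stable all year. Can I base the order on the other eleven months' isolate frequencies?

Yes, those frequencies are the right basis. They would mislead if your bottles had been singled out because someone examined both smears and saw nothing. That filter removes most bacteria and leaves a disproportionate number of yeasts, especially Candida albicans, so you would need each group's miss rate at each stain.

Your fields are empty because the migration erased a whole month. Visibility under the microscope played no part in deciding which bottles joined this set, and it should resemble your ordinary positives. I would proceed as follows.

1. Tabulate isolates by organism group for the other eleven months, leaving out quality control samples.
2. Divide each count by the number of bottles that grew in those months, then multiply by 140. A group found in a quarter of bottles would need about 35 identifications.
3. Order for those numbers, with a margin for repeats and normal monthly variation. Yeasts need only their usual allowance.
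4. Enter the March smears as missing data, so that nobody later counts them as negative readings.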